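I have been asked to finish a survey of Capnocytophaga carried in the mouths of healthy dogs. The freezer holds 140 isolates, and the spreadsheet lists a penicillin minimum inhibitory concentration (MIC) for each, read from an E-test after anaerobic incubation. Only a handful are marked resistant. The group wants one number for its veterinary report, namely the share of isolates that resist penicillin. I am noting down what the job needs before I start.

I could divide that handful by 140, but the answer would probably be too small. With anaerobically grown Capnocytophaga, strips tend to give lower penicillin MICs than reference agar dilution, enough that half or so of the resistant isolates could be labelled susceptible. No confidence interval allows for that. The evidence for the size of the gap is slight, so I need to measure it in our collection and cannot borrow a multiplier.

1. My main task is to retest the isolates marked susceptible by agar dilution. I will take all of them if I can, or otherwise draw a random sample. I will include the resistant handful, though checking those alone would reveal nothing about misses.

2. I will pour Brucella agar with 5% sheep blood, hemin and vitamin K, containing doubling dilutions of penicillin that span the breakpoint. Each spot gets about 100,000 colony-forming units, and reference strains go on too. I will read after 48 hours of anaerobic incubation, waiting longer only if the drug-free controls grow poorly.

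3. Using one breakpoint for both methods, I will look for at least 90% of MICs agreeing within one doubling dilution and at least 90% of categories matching. I will also note whether mismatches merely straddle the breakpoint.

4. I will calculate the very major error rate as false-susceptible results divided by reference-resistant isolates, aiming for 3% or less. Dividing by all isolates would flatter the strips. If I sample, I must first scale the misses up to the whole strip-susceptible group.

5. I will report the agar dilution rate. With a sample, that is p + (1 − p)q, where p is the confirmed strip-resistant share of the collection and q is the share of retested strip-susceptible isolates proving resistant.

If we cannot get agar dilution done, a nitrocefin beta-lactamase test is a reasonable cross-check, though a negative cannot exclude resistance. I would then give the strip count, percentage and interval, adding that susceptible results were unconfirmed and the real frequency may be substantially higher.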